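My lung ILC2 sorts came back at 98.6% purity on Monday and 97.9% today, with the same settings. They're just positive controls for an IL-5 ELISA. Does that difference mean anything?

No, that difference doesn't mean anything in practice. Both are excellent sorts, and either is more than pure enough for an IL-5 positive control. If you collected around 1,000 events in each purity check, counting error alone gives you nearly a percentage point either way. A little debris, carryover or dimming of the stain on reanalysis can also shift the figure that much, so keep your settings and use the cells.

Three things will affect your IL-5 signal far more:

1. Live cell number sets the output, so plate the same number each time. Around 5,000 per well in 200 µl in a round-bottom plate is usually plenty.
2. Stimulation needs to be consistent. IL-33 with IL-2 or IL-7, each at about 10 ng/ml for three days, gives a much stronger response than IL-33 alone.
3. The supernatant will probably need diluting, because activated ILC2s easily exceed the top standard. Try 1:10, 1:100 and 1:1,000 the first time.

The two batches may well make different amounts of IL-5, which is normal between preparations. If you'd like a control you can compare across plates, pool the supernatants and freeze single-use aliquots at −80 °C. That also saves you sorting for the next ELISA.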